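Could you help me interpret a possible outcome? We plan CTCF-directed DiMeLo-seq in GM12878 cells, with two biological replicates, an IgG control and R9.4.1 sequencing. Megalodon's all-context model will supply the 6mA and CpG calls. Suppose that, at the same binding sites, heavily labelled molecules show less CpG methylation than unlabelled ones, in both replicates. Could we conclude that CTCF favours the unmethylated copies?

Consider how your two groups are defined. You sort molecules by a modification, then compare a second property read from the very signal which that modification disturbs. In any such comparison, the measurement may be less accurate in one group than in the other, and a difference can appear without any biology behind it. Replicates will repeat the error faithfully.

Your bound molecules carry 6mA, which shifts the current around nearby CpGs, probably into patterns unfamiliar to the neural network. The unlabelled molecules escape this. Whether the net result is overcalling or undercalling isn't established, so the error could inflate your difference or conceal part of it. The preference is biologically plausible, but those calls wouldn't demonstrate it, and good genome-wide agreement with bisulfite data wouldn't vouch for them.

Megalodon's joint model is much less accurate for CpGs on adenine-methylated DNA. Nanopolish and nanoHiMe, both hidden Markov model callers, stay accurate, although Nanopolish doesn't model 6mA at all. Use either on Guppy basecalls aligned with minimap2, keeping only CpG calls with a log-likelihood ratio of at least 1.5 or at most −1.5. Call 6mA separately in windows of about 50 bp with nanoHiMe, starting at a threshold of 32 and tuning it against your IgG sample. Join the calls by read and position, and see whether the difference survives.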